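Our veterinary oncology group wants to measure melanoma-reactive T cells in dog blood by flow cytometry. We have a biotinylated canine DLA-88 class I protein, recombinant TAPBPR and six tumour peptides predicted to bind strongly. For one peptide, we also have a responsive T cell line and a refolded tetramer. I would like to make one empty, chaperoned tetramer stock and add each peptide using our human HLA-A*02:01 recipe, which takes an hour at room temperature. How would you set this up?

Do not carry the human incubation time over to your dog allele. HLA-A*02:01 can shed TAPBPR within an hour, but mouse H-2Dd retains it at that point even with a high-affinity peptide. Thorough washing does not help, because only released chaperone passes through the filter. For H-2Dd, the price is a staining EC50 around two and a half times higher. That figure comes from just one peptide and may not describe DLA-88, so treat your allele as slow until you know otherwise.

1. Establish that empty DLA-88 binds TAPBPR, for example by size-exclusion chromatography followed by a gel of the peak. Assemble tetramers only if it does.
2. Divide the stock, reserving a portion without peptide. Give each remaining portion one peptide at ten times the molar amount of MHC monomer, and incubate overnight at 4 °C. A warmer or more concentrated reaction cannot be presumed equivalent.
3. Cap unused streptavidin sites with biotin, in tenfold molar excess, for one hour at room temperature.
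4. Wash the portions individually on 100 kDa spin filters with approximately 1,000 volumes of PBS.
5. Examine the retentates by SDS-PAGE. Locate TAPBPR at roughly 45–50 kDa in the peptide-free lane, and require its disappearance from the others. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein should stay. A lingering band calls for longer loading and a binding check before rewashing, especially as your affinities are only predictions.
6. Stain your T cell line with serial dilutions of the matching exchanged tetramer, the refolded version and an irrelevant-peptide control. Compare whole curves, since saturation can mask incomplete loading.
7. Hold the reagents at 4 °C for up to three weeks. Combine only those free of TAPBPR, which could otherwise swap peptides between them.

You can adopt a shorter incubation later if a time course shows that the band is completely gone by then.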